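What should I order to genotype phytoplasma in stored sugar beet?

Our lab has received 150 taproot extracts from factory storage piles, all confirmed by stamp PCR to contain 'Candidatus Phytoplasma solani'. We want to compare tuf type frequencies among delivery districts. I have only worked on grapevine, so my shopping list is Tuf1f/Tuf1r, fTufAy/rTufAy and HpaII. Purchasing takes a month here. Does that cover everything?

Add the primers fusAF1, fusAF2 and tufBR1, plus the enzyme TaiI. With your present order, be prepared for almost half the beets to go untyped.

Run your familiar nested PCR and look for roughly 940 bp on 1% agarose. Move every negative or barely visible sample straight to the other system: amplify the original DNA with fusAF1/tufBR1, then reamplify with fusAF2/tufBR1. Set annealing temperatures using a gradient on a known positive. This usually leaves only a few gaps, so your district frequencies will rest on nearly the whole collection.

Cut one aliquot of each product with HpaII at 37°C and another with TaiI at 65°C. TaiI reveals tuf-d, which can dominate in beet and would otherwise swell your tuf-b count. Use 8% polyacrylamide, with references for all three types from each primer system, as product sizes differ. Verify each multilocus genotype and random samples per district by sequencing.

Recovery is not well established across regions, so tally it for each system, and keep double failures in your table as partial genotypes.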